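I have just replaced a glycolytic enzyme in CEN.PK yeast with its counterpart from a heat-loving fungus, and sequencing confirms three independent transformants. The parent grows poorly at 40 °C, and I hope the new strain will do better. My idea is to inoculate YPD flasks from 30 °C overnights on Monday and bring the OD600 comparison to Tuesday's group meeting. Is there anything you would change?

Aim for the following week's meeting. By this Tuesday the strains could be tied even if your replacement works, because a growth benefit can take a couple of days at high temperature to appear. That timing rests on little evidence, so follow it in your own cultures.

1. Pick five colonies per strain, grow them overnight at 30 °C, and never pool them.
2. Set up each in 20 mL of YPD at OD600 0.1, shaking at 200 rpm and 40 ± 0.5 °C.
3. Read the density after 24 hours and restart at 0.1. For example, a reading of 2.0 would call for 1 mL of culture and 19 mL of fresh YPD.
4. Complete seven passages even if the opening days are discouraging, and continue until both strains give steady daily readings.
5. Take each lineage's mean for the last three passages and run a two-sided Welch's t-test, five against five.

Trust a lead that recurs day after day across lineages. If just one suddenly improves, suspect a spontaneous mutation and repeat with your other transformants.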